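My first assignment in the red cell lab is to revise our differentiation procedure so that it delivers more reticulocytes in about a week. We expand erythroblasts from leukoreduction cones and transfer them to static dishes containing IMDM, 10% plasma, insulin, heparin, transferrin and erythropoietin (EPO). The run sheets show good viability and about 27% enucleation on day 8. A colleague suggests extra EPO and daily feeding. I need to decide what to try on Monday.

Both suggestions keep IMDM, and that is the ingredient I most need to question. Its salt and nutrient levels are unlike those in blood, and it can hold back terminal differentiation with plasma present. Moving to human plasma-like medium (HPLM) could bring enucleation to half or more by day 8 while also increasing cell numbers. Longer IMDM protocols can enucleate well, but I have only about a week.

On Monday, I will divide cells from each of at least three donors between IMDM and HPLM, using one density and one feeding schedule. Each base will contain 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Growth would look fine at 1% serum, but enucleation would suffer. Insulin and heparin can go, since neither improves yield with serum. Any version that keeps 10% plasma will still need 4 U/mL heparin against clotting.

I will also write in a serum-free option for HPLM. Serum mostly provides cholesterol, and viable counts fall within three days without it. Either 10 µg/mL low-density lipoprotein or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin should give comparable or slightly lower output.

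Medium changes will fall on days 3 and 6. I can drop EPO after the first three days, but serum and transferrin have to stay through day 6.

Around day 8, I will harvest and count viable cells, ignoring expelled nuclei below about 7 µm. The CD235a-positive, DRAQ5-negative population will give my enucleated fraction, which I will verify on cytospins. My deciding number is viable count × enucleated fraction ÷ cells seeded, because the percentage continues upward after counts plateau at days 6–8.

The HPLM advantage has little independent confirmation and no known responsible ingredient, so our paired yields will settle the revision. I will leave the expansion stage alone, where a benefit is unproven.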